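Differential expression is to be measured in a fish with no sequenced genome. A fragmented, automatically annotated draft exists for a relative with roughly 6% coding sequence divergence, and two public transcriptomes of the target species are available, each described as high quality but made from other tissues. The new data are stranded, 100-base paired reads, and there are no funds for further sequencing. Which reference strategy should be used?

Assemble your own reads de novo. The public transcriptomes may lack your tissue's genes, and the draft would lose reads to both divergence and gaps.

1. Pool trimmed reads from all conditions in Trinity, using --SS_lib_type RF for dUTP libraries.
2. Check actinopterygii BUSCOs and read mapping, aiming for over 80% mapped. Test both public transcriptomes the same way.
3. Quantify each sample with Salmon, sum to genes with tximport, and analyze in DESeq2.
4. Annotate against Swiss-Prot and well-annotated fish proteomes, using the draft to help distinguish paralogs.

If shallow sequencing leaves your assembly fragmented, merge it with the public sets using EvidentialGene. If a public set maps your reads equally well and is more complete, simply use that.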